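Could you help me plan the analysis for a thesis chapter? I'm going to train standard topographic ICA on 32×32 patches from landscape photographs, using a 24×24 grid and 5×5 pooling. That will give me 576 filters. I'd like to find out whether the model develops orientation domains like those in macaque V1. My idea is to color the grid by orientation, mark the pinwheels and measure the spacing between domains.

A quick pinwheel count would overstate the likeness to V1. This model does form domains on its grid, but they vanish once units are placed at their receptive-field centers. Probably distant domains cover the same image location because retinotopy is only local. That explanation is only partly tested, and scatter and sparse sampling might do the job alone.

1. Fit a Gabor to each filter, excluding fits whose normalized mean absolute error exceeds 12.5%.

2. Make the figure that matters most. Put one dot at each fitted center and color it cyclically by orientation modulo 180°. Don't smooth it.

3. Alongside it, color the grid by orientation and by center position. Look for image positions that recur in widely separated grid regions.

4. Summarize spacing using 4, then 5, then 6 equal orientation classes. Histogram each class's centers in B equal spatial bins, about one per center. Calculate Σ p log(pB), with p the fraction of centers in each occupied bin. Compare this with 10,000 uniformly random sets of the same size in the same region. A value in the lowest 5% means unusually even spacing, which is common in this model. High values are inconclusive, and the statistic's ability to detect domains is unproven.

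5. Test clustering directly by comparing orientation similarity among visual-space neighbors with repeated shuffles of orientations among the fixed centers. Repeat on synthetic domains with your retained unit density and V1-like size and scatter. This can reveal scrambling but won't tell you its cause.

In the chapter, explain that real V1 is expected, but not established, to keep its domains in this plot, so scrambling alone doesn't reject the model.

If the synthetic map fails to beat its shuffles clearly, give no verdict. If it succeeds and your model clusters much more weakly, don't treat the grid as cortex. If both cluster comparably, go ahead with pinwheels and spacing.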